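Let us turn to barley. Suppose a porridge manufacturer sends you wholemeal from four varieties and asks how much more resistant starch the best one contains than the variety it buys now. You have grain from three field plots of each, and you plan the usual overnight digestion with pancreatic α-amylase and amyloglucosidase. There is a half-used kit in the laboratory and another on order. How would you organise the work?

Run all four varieties together with one lot of pancreatic α-amylase, then repeat the whole comparison with a second lot. Read the numbers on the enzyme bottles to make sure the lots really differ. Mill identically, include all three plots, hold the other reagents constant, and use dry weights. Put stored normal and high-amylose reference wholemeals in each run.

Why not just finish one kit and open the next? In wheat wholemeal, changing that enzyme lot alone can double the result, even at the same labelled activity. Kit controls and purified starch hardly respond, so they give you no warning.

And why isn't one lot enough? Flours shift by different amounts, so the effect need not cancel when you divide one by another. Calculate each variety's ratio to the current variety separately for each lot. If the lots disagree, give the manufacturer both answers and claim only what both support.

The evidence in wheat is narrow, and barley may or may not behave alike. Your second lot is how you check.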